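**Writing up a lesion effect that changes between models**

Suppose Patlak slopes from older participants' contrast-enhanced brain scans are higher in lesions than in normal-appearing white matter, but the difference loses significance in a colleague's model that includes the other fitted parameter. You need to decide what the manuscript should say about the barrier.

Report both contrasts, together with that other parameter, regional plasma volume (vp). Use tissue at similar depth and keep within-person pairing in both models, since dropping it can itself erase significance.

Slope and vp often rise together in older brains, though not in every lab, so verify your own directions. The raw slope includes vessel surface. Adjustment accounts for volume instead, and can obscure truly leakier walls. Neither contrast isolates permeability, so write that the lesions leak more per tissue volume, and state how much adjustment changes the estimate.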